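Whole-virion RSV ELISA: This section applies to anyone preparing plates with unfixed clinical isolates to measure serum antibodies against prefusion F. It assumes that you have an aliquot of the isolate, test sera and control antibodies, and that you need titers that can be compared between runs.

Standard practice is to refrigerate plates during coating, which can destroy the conformation this assay needs. Many isolates tolerate 4 °C less well than 20 °C, and a day's refrigeration can sharply lower prefusion signal without altering total F.

1. Hold and coat untested isolates in PBS at 20 °C, because cold tolerance cannot be assumed, even on ice.
2. Limit coating to one or two hours and use plates straight after blocking, because prefusion F also fades without chilling.
3. Test both temperatures at baseline, 12 hours, 24 hours and your working duration, counting cold purification steps. Isolates differ, and these starting conditions have not been validated on plates.
4. Read triplicate wells with prefusion-specific AM22 (P) and matching wells with palivizumab (T), subtracting background. Divide P/(P + T) by its starting value to expose losses that total F conceals.
5. Use whichever condition retains the most with adequate T, including refrigeration if it qualifies. If both overnight options fall well below baseline, coat the same day.
6. Run both antibodies on every plate so that damaged antigen is not mistaken for weak serum.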